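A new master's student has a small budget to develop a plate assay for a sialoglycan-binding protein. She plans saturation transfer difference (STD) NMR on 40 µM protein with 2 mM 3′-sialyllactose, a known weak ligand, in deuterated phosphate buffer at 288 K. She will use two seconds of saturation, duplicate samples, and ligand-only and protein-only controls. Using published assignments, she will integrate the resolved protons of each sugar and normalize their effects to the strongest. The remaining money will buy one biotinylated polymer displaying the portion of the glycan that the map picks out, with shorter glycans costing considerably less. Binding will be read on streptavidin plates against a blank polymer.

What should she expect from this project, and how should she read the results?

A weak ligand in fiftyfold excess suits STD NMR, so she has a good chance of obtaining a clear spectrum. The ligand-only control will expose direct irradiation, the protein-only control will reveal background, and duplicates will show repeatability. The likeliest map has strong effects on sialic acid, especially its N-acetyl group, moderate effects on galactose and weak ones on glucose, although this protein could differ.

The risk lies in turning that map into a purchase. STD reports proximity to protein protons within the intact bound glycan, which does not establish that a fragment will bind alone. Galactose or glucose could contribute hydrogen bonds through hydroxyls invisible in deuterated buffer, or hold the linkage in a favourable shape, while receiving little saturation. At two seconds, differences in proton relaxation also distort the ranking, and overlap leaves the lactose portion represented by few signals. Normalizing to the strongest proton can make everything else look dispensable. A saturation build-up series would reduce the relaxation bias, but would still not show which sugars are necessary.

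The map could therefore steer her towards a cheap polymer bearing only sialic acid. Since the whole trisaccharide already binds weakly, a further loss of affinity might leave nothing that survives washing. Multivalency may compensate, but that is uncertain, and with only one polymer she could not distinguish excessive truncation from a failed plate assay.

She should read the map as a description of close contacts and reserve the money for the polymer carrying intact 3′-sialyllactose, attached through the reducing end, even if that means trimming the NMR work. Concentration-dependent signal above the blank polymer would then support a usable assay. A flat result would point first to presentation, avidity or loss during washing, because the glycan itself is known to bind.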